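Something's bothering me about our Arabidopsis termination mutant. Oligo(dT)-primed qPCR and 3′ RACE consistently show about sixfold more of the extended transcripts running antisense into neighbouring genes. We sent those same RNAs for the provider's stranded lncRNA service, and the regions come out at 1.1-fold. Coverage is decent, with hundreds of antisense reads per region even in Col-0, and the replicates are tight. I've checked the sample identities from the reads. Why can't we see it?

My best bet is that you're measuring different RNA populations. Oligo(dT) qPCR and 3′ RACE both select polyadenylated molecules, while lncRNA services normally use rRNA depletion and random priming. If Col-0 already makes plenty of non-polyadenylated readthrough, such as nascent RNA beyond the cleavage site, that would mask your effect. A polyadenylated species making up 2% of the signal can rise sixfold and move the total only 1.1-fold.

Confirm the provider's protocol, then reverse transcribe the same DNase-treated RNAs with oligo(dT) or a primer specific to the extended strand, and run the same qPCR, with no-RT and no-primer controls. Random hexamers would also pick up the neighbour's mRNA. Sixfold with oligo(dT) and little change with the specific primer would support this explanation. Comparing poly(A)-selected and unbound fractions is a good second check.

The next possibility is that your counting windows dilute a short extension, and you can check that today. Plot strand-separated coverage, then recount just over your amplicons and up to the RACE ends. Also check for strand leakage, since even 1% from a highly expressed neighbour could supply hundreds of apparent antisense reads. Those would follow its exons and share its splice junctions, in which case count only intergenic or intronic parts of the extension.

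If both priming methods give sixfold and recounting changes nothing, check your qPCR reference genes in the sequencing data, and express the extension relative to its parent gene in both assays.

If it is poly(A)-specific, order stranded poly(A)-selected libraries from the same RNA, or 3′ end sequencing if you mainly want site usage. First check that your RACE ends don't sit at genomic A-rich stretches, where oligo(dT) can prime internally. The phenotype may then be more distal polyadenylation or greater stability of extended transcripts, and you'd need a nascent assay such as plaNET-seq to show that more polymerase actually reads through.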